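# Testing an added synthetase in tobacco BY-2 lysate

## Fluorescence without the enzyme

In tobacco BY-2 lysate, the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine drive readthrough of an amber eYFP reporter with no added synthetase. This happens whether the tRNA is transcribed in the reaction or separately.

Omitting the analogue from a complete reaction abolishes fluorescence, so the usual comparison with and without analogue misses this background. It overcredits the added enzyme and cannot show that it works. The background is strong enough to rank tRNA preparations, so measure its share of your signal.

Tobacco synthetases may load the analogue onto the tRNA, although this has not been shown. They might instead load an impurity or a reduction product such as 4-amino-phenylalanine, in which case the background protein would not click.

## Setting up amber suppression

Use purified engineered E. coli tyrosyl synthetase. Expect total yields close to those of eYFP without an amber codon, against a few percent if you transfer lysate that is producing the enzyme and tRNA.

Prepare 50 or 100 µl reactions in 96-well plates, containing:

- 5 mM analogue, from a 100 mM stock in 20% DMSO
- 5 nM reporter plasmid
- 25–75 nM PCR-generated tRNA template with a hammerhead ribozyme, phosphorothioate-protected ends and a 2′-O-methyl group on the reverse primer's second nucleotide
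- 1–5 µM purified synthetase

Incubate for 48 hours at 25 °C, 75% humidity and 500 rpm. Read fluorescence at 485 nm excitation and 528 nm emission, and subtract a template-free blank.

## The no-synthetase check

Run complete (C), no-synthetase (H) and no-analogue reactions beside an amber-free reference (R). If H is at blank level, the usual analogue comparison is adequate. Otherwise, credit the enzyme only with a reproducible gain, (C − H)/R. If H matches C, titrate synthetase from zero. If you cannot run this check, report total suppression, C/R, without crediting the enzyme.

## When the signals match

Matching signals leave the enzyme's activity unproven, but do not show that it is inactive. When both are near the reference, there is little room for a gain, so the first thing to try is less analogue or tRNA in the titration.

## Other conditions and click labeling

Whether this background occurs in other lysates, at other amber sites or at lower analogue concentrations is not established. Keep the no-synthetase reaction whenever you change these conditions or the analogue itself.

Fluorescence does not identify the inserted residue. If you need protein for conjugation, click labeling is a workable way to look for the azide. If you need to show that your synthetase works, accept it only when the complete reaction reproducibly exceeds the one lacking only that enzyme.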